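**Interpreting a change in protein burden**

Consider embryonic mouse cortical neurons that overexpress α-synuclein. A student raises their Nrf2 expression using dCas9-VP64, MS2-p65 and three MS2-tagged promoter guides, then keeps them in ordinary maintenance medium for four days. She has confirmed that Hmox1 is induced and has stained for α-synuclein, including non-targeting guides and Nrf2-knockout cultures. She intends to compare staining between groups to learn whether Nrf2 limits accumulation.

This comparison can mislead when neuronal Nrf2 is de-repressed and then activated with tBHQ. Target genes may rise while α-synuclein stays put, possibly because the compound adds oxidative stress. Chemical activators are therefore compared for Jun induction at equal Nrf2 activation.

The student's neurons received no such compound, so there is no activator to screen, and her intended analysis is appropriate. She should divide mean staining with promoter guides by that with non-targeting guides within each independent culture. A reduction that disappears in the knockout shows that Nrf2 limits accumulation.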